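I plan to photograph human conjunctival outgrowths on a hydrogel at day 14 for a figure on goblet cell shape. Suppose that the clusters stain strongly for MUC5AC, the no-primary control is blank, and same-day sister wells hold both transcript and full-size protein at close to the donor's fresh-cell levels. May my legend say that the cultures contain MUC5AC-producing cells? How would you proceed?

Yes, it may. Staining misleads when it outlasts production, as it does in human bulbar outgrowths on plastic in keratinocyte serum-free medium. Those remain positive at day 14 despite undetectable transcript and hardly any full-size protein in lysates. Your sister wells would have both at nearly fresh-cell levels, so production is already supported independently of the pictures.

Photograph representative fields at a fixed exposure, describe the cells' shape and position, and cite the sister-well measurements. Then write the legend as you intended.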